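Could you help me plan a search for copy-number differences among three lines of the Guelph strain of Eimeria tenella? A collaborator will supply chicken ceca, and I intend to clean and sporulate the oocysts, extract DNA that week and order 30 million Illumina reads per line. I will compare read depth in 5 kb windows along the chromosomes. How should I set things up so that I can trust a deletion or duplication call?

Move your extraction back to about five weeks after harvest. Your calls depend on the parasite reads in each window, and freshly cleaned cecal oocysts can give abundant DNA of which very little maps to Eimeria. Extracting just after sporulation can forfeit about 90% of the nuclear depth. Sparse windows then resemble deletions, and normalization cannot restore the missing reads.

1. Suspend each cleaned batch in 2% w/v potassium dichromate at 21 °C with agitation.
2. Hold all three for about five weeks. Under a deadline, about 16 days buys roughly two-thirds of that depth.
3. Wash out the dichromate, break the oocysts and extract. Three 30-second bursts at 6000 rpm with 0.5 mm glass beads will serve, though they aren't proven superior to other methods.
4. Order reads generously, since most may still fail to map. Consistency between batches is unsettled, so assess each line's depth separately.
5. Normalize windows to mapped nuclear reads, mask repeats and top up shallow libraries before calling variants.

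Genome replication can explain the improvement during sporulation. The larger gain afterward might reflect decay of chicken and bacterial DNA or easier breakage of old oocysts. It isn't established that better cleaning or lysis can stand in for the wait.

If you need to try for an earlier date, take two equal aliquots of sporulated oocysts from each line, bleach one, then wash and bead-beat both. Count genomes by qPCR of a single-copy nuclear gene, multiply by 0.06 pg and compare with total DNA mass. If either extract is mostly parasite, prepare that batch the same way and sequence it. If neither is, age the batch, or improve lysis and retest if many oocysts or sporocysts remain whole.

Unless a line passes that test, book its library preparation for week five.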